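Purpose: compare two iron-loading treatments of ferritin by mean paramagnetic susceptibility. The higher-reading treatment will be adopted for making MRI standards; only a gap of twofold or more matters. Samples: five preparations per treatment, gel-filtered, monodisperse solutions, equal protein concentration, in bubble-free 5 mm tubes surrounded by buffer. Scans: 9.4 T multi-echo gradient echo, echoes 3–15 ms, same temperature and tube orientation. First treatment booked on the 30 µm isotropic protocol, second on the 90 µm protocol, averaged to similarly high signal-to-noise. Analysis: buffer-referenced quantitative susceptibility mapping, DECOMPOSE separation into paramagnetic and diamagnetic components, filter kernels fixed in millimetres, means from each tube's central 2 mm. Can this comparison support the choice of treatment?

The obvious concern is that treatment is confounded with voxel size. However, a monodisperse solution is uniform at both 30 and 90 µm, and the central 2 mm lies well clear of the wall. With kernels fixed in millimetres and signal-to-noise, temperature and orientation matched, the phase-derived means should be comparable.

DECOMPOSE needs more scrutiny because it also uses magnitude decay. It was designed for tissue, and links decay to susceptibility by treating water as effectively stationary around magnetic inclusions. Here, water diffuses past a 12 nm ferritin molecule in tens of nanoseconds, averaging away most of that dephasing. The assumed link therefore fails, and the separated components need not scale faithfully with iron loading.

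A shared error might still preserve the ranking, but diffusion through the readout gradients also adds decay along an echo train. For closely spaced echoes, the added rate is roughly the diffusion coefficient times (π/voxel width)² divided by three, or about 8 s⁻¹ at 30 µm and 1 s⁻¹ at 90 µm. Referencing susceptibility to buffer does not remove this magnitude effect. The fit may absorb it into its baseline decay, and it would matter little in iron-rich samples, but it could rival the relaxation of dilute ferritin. What matters is whether preparations intended as MRI standards could be that dilute. At 9.4 T the model equates about 1,000 s⁻¹ with 1 ppm, so the extra 7 s⁻¹ is worth around 0.007 ppm if all of it is read as iron. A solution holding only 0.1 mg of ferritin iron per millilitre already has a susceptibility above 0.1 ppm. The protocol difference is therefore several percent at a modest concentration and less in richer samples, far short of turning equivalent treatments into a twofold gap.

The imperfect dephasing model is also tolerable for this purpose. Motion of water around individual molecules occurs on a scale thousands of times smaller than either voxel, so it is the same under both protocols. Absolute values may be off, but more iron raises both susceptibility and relaxation, and the task is only to pick out a large difference. Gel filtration and bubble-free filling leave no larger structures that one scan would resolve and the other blur.

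The scans and the DECOMPOSE analysis should go ahead as planned. A gap of twofold or more in mean paramagnetic susceptibility, consistent across the five preparations per treatment, can be attributed to the treatments and used to choose between them.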